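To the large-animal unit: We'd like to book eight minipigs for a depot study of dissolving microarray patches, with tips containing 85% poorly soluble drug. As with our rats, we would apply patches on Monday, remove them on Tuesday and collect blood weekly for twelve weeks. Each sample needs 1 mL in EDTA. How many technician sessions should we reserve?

Reply: The count hangs on Tuesday, a date inherited from another species. When a fast responder sets the calendar, a slow one gets cut off partway and appears to have little to give. We see this with horse blood, whose stimulated white cells can, for unknown reasons, peak well after a recording designed for other mammals has ended.

Here the unfinished event would be the tips separating from their backing. You could throw most of the dose away on Tuesday, pay for twelve weeks of blank samples and conclude that the patch can't work.

In living minipig skin, heavily loaded tips like yours can need days to dissolve, so wear time must be established in these animals before we fix the main booking. Reserve a pilot with removals on Tuesday, Wednesday and Friday. For each group, allow bleeds just before removal, closely afterward, daily for a week and then weekly. Inspect and assay the used patches. We'll schedule the study around the earliest tolerated removal at which tips are gone, leftover drug has levelled off and plasma drug persists.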